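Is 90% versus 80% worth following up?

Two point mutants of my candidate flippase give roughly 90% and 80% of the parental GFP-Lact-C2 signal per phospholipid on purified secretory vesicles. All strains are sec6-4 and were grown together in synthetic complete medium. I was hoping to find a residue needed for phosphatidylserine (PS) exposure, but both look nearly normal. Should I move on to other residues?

Keep both until you know what vesicles without PS read. They still give a Lact-C2 signal, and in synthetic medium it may be as much as two-thirds of the parent's. That squeezes the entire range of PS exposure into the top third of your scale.

Repeat the preparation with sec6-4 cho1Δ, which makes no PS, expressing the same probe. Use one medium for every strain, supplemented with about 1 mM ethanolamine, because the background changes with the medium. From fluorescence per phospholipid in the vesicle peak, calculate:

(mutant − cho1Δ) / (parent − cho1Δ)

If your background were two-thirds, the alleles would retain about 70% and 40% of normal exposure. That background estimate is tentative, so substitute your measured value.

Correct each independent preparation separately and report the uncertainty, since subtraction amplifies noise. Test each allele against both controls, and draw no conclusion if the controls overlap. The calculation assumes a shared background and a linear response, both unproven. Rich medium should give you more working range, provided your mutants survive the temperature shift in it.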